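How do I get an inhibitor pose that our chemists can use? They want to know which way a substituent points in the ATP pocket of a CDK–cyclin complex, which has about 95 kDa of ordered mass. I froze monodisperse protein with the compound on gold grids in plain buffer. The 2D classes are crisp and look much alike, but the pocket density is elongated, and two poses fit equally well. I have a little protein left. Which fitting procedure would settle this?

Refreeze with 200 µM of a lysine-rich additive peptide, and confirm broad angular coverage before fitting either pose. Similar classes and elongated density suggest preferred orientation, which your angular plot should confirm. Fitting cannot recover information from views you never recorded. Tilting a single view by 30° samples only half of Fourier space, and detergent often requires several times more protein.

1. Obtain the cryo-EM additive peptide that resembles the amino terminus of cyclin B1. It has 21 residues, including five lysines, interspersed aliphatic residues and no aromatics, with a net charge near +4. Lookalike peptides are untested.
2. Bring your complex to about 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Add the inhibitor on ice, set aside a control aliquot, and add peptide to 200 µM in the rest.
4. Put 4 µL on each plasma-cleaned R1.2/1.3 holey gold grid at 5 °C and 100% humidity. Blot for 1–2 seconds and plunge.
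5. Screen at least 500 movies with live 2D classification and 3D refinement, comparing angular distributions and directional resolution with the control. Continue only if coverage is broad and the streaks are gone.
6. Collect at 300 kV with roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Allow for tens of thousands of movies.
7. Check whether unassigned density could be peptide, particularly in substrate-binding grooves. Then fit both poses and compare them.

Step 5 is what protects your chemists from a wrong answer. The additive can make maps near 2.3 Å possible, but experience with it is narrow, and neither the best dose nor an advantage over other remedies is established. If the bias remains, consider trimming flexible domains, then try detergent or tilting.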